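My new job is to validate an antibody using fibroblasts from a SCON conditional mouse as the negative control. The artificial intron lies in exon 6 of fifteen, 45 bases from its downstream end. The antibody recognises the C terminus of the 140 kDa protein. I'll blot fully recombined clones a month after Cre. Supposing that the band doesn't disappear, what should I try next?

This control deletes none of the gene's own coding DNA. It relies on the cell keeping a broken intron in the message. But a broken intron with a good donor can still be removed if that donor borrows an acceptor farther on.

For this allele, that would be exon 7's acceptor. The cassette's stops would go, together with 45 coding bases, and translation would continue in frame. A protein missing fifteen residues would keep its C terminus and run almost exactly where the original does. I could reject a specific antibody for correctly detecting its target.

Before buying another, then, I'll ask whether the end of exon 6 is being skipped. At affected loci this happens in a fraction of transcripts before Cre and virtually all afterwards, although experience varies between labs and I can't assume it here. I'll amplify cDNA from exon 5 to exons 7 and 8 in wild-type, unrecombined and recombined cells, and sequence the products. Skipping would subtract 45 bases, whereas the retained remnant would add 55. I'll also quantify the normal exon 6–7 junction, because distant qPCR can't distinguish these messages. If the short form appears, I'll need another negative control, such as an insertion whose skipped portion shifts the frame and creates an early stop.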